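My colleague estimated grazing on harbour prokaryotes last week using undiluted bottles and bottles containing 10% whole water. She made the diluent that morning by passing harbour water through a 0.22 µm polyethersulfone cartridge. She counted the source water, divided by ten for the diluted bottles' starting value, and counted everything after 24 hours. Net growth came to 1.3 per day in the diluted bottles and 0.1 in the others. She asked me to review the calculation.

The starting value is probably half what it should be. Such filtrate usually retains 9-15% of coastal prokaryotes, disproportionately small cells from particular taxa. Assuming 12%, the diluted bottles began at 0.10 + 0.90 × 0.12 = 0.208 of source abundance. Their net growth falls by ln(2.08) to about 0.57 per day, and grazing becomes (0.57 − 0.1)/0.9, roughly 0.5 per day instead of 1.3.

She should label this provisional, since passage varies with water and membrane. Next time, she should count the filtrate and use measured time-zero abundances for every bottle.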